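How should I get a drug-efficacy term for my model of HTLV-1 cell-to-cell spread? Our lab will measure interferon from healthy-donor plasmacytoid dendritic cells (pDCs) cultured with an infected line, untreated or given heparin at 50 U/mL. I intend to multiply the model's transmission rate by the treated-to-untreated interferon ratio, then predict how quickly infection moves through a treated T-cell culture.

That shortcut would probably have your model predict that heparin speeds up spread. This dose raises interferon and pDC–infected cell conjugates, yet transmission to reporter T cells shows no detectable change. Entering a reduction because the virus binds heparan sulfate would be wrong too. The interferon rise has no established cause and apparently rests on one infected line, so measure it with yours.

Ask the lab to run reporter T cells with the same infected line, with and without heparin, alongside the pDC cultures. Both assays need the envelope's receptor-binding domain, which lowers both outcomes and shows that you could detect inhibition. Your multiplier is background-corrected transmission with heparin divided by that without it.

Keep interferon as a separate output, paired by donor. Add pDCs given a TLR7 agonist with and without heparin, because a shift there would suggest that heparin acts on the pDCs themselves.

If the receptor-binding domain lowers transmission and heparin leaves it flat, give heparin no blocking effect in the model at that dose.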